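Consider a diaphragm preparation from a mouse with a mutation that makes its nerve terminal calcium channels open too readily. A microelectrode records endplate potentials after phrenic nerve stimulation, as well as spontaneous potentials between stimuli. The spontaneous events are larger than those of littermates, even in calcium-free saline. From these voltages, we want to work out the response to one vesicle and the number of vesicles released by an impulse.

Measure quantal size, q, from the first evoked amplitude peak above failures, titrating calcium per genotype to about 80% failures. If spontaneous events average k vesicles, their mean is kq, so dividing by it understates release k-fold. Neither calcium removal nor tetrodotoxin guarantees k = 1. Independent evoked release, however, is Poisson: failures have probability exp(−m), so 80% failures gives m ≈ 0.22. Single vesicles then make up m/[exp(m) − 1], about 90%, of successes, placing the first peak at q. Support comes indirectly from flies, so confirm that further calcium reduction leaves this peak unmoved.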